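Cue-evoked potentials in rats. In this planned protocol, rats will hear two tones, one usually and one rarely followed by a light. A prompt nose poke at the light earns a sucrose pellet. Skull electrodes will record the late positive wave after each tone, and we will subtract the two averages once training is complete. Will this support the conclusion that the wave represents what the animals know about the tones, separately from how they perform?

The subtraction alone will not, since the tones may also differ in the response speeds that follow them. In young adult humans who can report a visual predictor, the P300 enhancement goes undetected by strict whole-scalp testing in speed-matched subsets, and a similar one distinguishes fast from slow trials. Human results are mixed across labs, so treat this as a risk to test in rats.

1. Assess knowledge with a separate behavioural probe, because the wave cannot validate itself.
2. Fix the electrodes, a window suited to rats, and one test. Changing tests can conceal an effect.
3. Within each rat, pair late trials across tones by poke latency, which holds speed constant. Start with the human tolerances of under 5, 10 and 15 ms.
4. Contrast each rat's fastest and slowest thirds of predictive-tone trials, which holds the cue constant.
5. Draw equally small unmatched sets from the same rats and compare effects using confidence intervals. This is essential, because a matched null means nothing if these fail too.

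If the effect withstands matching, report cue information beyond speed. If only matching clearly reduces it and fast trials have larger waves, report a performance-related signal and base knowledge claims on the probe.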